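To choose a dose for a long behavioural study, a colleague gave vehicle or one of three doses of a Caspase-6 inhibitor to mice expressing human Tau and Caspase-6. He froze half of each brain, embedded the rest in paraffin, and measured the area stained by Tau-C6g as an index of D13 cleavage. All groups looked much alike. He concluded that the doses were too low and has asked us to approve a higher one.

These slides cannot justify raising the dose. Tau-C6g stains paraffin sections of wild-type mouse brain, which has no epitope for it. The unknown target could supply all of his signal, in which case even complete inhibition would leave the stained area unchanged. He first needs to show that he can detect cleavage in vehicle-treated mice, using a denaturing blot.

1. Lyse the frozen halves in RIPA buffer containing protease and phosphatase inhibitors. Add brains from wild-type mice and mice expressing only human Tau.
2. Generate a standard from about 200 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated at 37°C for one and four hours. Reserve undigested material.
3. Heat some lysate containing human Tau to 95°C for five minutes and spin out the endogenous caspases. Precipitate the supernatant with acetone, redissolve it in caspase buffer, and digest 100 µg like the standard.
4. Separate the controls and about 20 µg of each lysate by SDS-PAGE. Apply Tau-C6g overnight at 4°C, diluted to detect only the digested form of recombinant Tau. Use a light-chain-specific secondary, because mouse heavy chains migrate near Tau.
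5. Probe duplicate blots with Tau12, which spans the cut, and for total Tau. Digests that lose the first signal but keep the second support N-terminal cleavage.
6. Score a Tau-sized band as positive only when wild-type brain and undigested recombinant Tau lack it. Attribute it to Caspase-6 only if it exceeds the level in Tau-only mice.

If the vehicle group passes, he can compare that band across doses. If every mouse is negative, he cannot claim that the drug worked. Tau-C6g can detect the standard yet miss cleaved brain Tau, and a blank digested brain control would point to that problem. Evidence for this assay is thin, with detection in vivo unproven, so the dose decision may need a separately validated marker of Caspase-6 activity.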